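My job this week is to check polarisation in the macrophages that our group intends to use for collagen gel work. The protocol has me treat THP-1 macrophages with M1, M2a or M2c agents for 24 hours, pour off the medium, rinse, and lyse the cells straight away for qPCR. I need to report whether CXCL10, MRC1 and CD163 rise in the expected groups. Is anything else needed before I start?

A hasty verdict that subsets are equivalent can be wrong when it rests on gels given only post-washout medium, since the early secretions were never tested. Does pouring off my medium create that risk? It does not, because I am measuring RNA in the macrophages themselves, lysed the moment polarisation ends. No conditioned medium contributes to this readout. I need only the usual unpolarised cells, stable reference genes and independent replicates. I will discard the medium, rinse and lyse as written.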